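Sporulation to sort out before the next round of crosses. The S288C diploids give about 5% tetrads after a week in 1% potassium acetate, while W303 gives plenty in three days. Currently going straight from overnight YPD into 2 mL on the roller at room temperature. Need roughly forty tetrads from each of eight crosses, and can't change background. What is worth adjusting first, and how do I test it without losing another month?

Change the pregrowth first, then the aeration. S288C will never match W303, but it generally does better when adapted to acetate. Dilute a fresh overnight into YPA (1% yeast extract, 2% peptone, 1% potassium acetate) and grow at 30°C to an OD600 of about 1. Wash and resuspend at the same density in 1% potassium acetate, adding any auxotrophic requirements at about a quarter of the usual strength. Shake 5 mL in a 50 mL flask at 23 to 25°C.

Test this on all eight real crosses at once, so the trial also supplies your tetrads. Alongside it, run your current method and a third set patched on fresh GNA plates (5% glucose, 3% nutrient broth, 1% yeast extract, 2% agar) on two successive days before going into supplemented acetate. Count 200 cells on days three, five and seven. Patch the diploids on glycerol too, since petites won't sporulate.

Meanwhile, dissect any cultures you already have, because 5% is tedious but ample for forty tetrads. Digest gently with Zymolyase and spread a thin streak so that four-spored asci are easy to find. Pull about 55 per cross if you need forty complete ones. If nothing improves, give the cultures ten days, then refrigerate them and dissect over the next week or two.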